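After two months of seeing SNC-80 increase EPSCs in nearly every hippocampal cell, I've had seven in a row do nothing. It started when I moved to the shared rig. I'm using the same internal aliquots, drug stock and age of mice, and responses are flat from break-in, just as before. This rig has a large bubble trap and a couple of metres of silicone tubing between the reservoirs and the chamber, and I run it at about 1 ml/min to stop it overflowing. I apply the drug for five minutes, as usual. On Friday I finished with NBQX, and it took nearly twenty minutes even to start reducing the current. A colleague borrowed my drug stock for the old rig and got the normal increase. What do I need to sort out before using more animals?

Fix the perfusion. If NBQX takes twenty minutes to arrive, your five-minute SNC-80 pulse is arriving late and heavily diluted. Silicone may also be absorbing it, since SNC-80 is lipophilic.

Fit short, narrow PTFE tubing, shrink or bypass the bubble trap, and improve the suction so that you can run at 2 to 3 ml/min without overflowing. Then, with no slice, time a dye's arrival, plateau and clearance. Aim for near-complete exchange within two minutes, and count your five minutes from arrival.

Dye won't reveal drug lost to tubing, so use a colleague's spare slice to confirm the SNC-80 increase, followed by prompt NBQX block. If you can't modify the rig, run your own line straight to the chamber. Log the seven cells as delivery failures rather than non-responders.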